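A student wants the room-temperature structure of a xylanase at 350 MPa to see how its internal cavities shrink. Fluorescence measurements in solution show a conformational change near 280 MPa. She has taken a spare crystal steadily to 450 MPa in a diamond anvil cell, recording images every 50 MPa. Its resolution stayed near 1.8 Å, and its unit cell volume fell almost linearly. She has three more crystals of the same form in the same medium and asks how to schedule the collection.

Sharp Bragg spots require molecules throughout a crystal to share nearly the same structure. Intensity follows the squared magnitude of the average structure factor. If a fraction f of cells switches randomly from conformer A to B, then I ∝ |(1 − f)F_A + fF_B|². The contributions tend to disagree most at high resolution, and mismatched neighbors also strain the lattice.

Rapid compression through a transition could therefore erase diffraction by leaving a mixture. That is the proposed reason for resting a vulnerable crystal overnight, well below its failure pressure, since cooperative switching seems to be slow.

Here, however, the spare kept its resolution to 450 MPa with no break in its volume curve. There is no sign of a disruptive mixture anywhere on the way to 350 MPa. The fluorescence result does not override this, because packing shifts conformational equilibria.

She should compress steadily to 350 MPa, let the pressure and cell dimensions settle, and collect. An ambient structure in the same medium completes the cavity comparison. No overnight wait is needed.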